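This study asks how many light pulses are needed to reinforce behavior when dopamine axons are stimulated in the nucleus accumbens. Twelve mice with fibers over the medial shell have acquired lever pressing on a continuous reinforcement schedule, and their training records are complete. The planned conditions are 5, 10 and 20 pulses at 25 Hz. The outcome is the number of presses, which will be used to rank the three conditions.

Design. The primary comparison will use a 1 s lockout beginning when each train ends. Under continuous availability, counts may reflect the limit of pressing speed and conceal real differences in reinforcement. Each uncued session will present one train length through five 10-minute blocks, with lockouts of 0, 1, 3, 10 and 0 s. The closing block checks for fatigue.

Calibration. Support for 1 s is limited, concerns VTA stimulation, and is not consistent across laboratories. Waits of 3 s can depress mouse responding, although rats can persist at 20 s. A pilot will therefore set our value, moving it up if all conditions remain near baseline and down if all approach extinction. It will also include random ratios of 5–10. These can distinguish frequencies in rats, but their value for durations is unknown, and heavier requirements may abolish responding.

Analysis. Square-root counts from the last five minutes of each block will enter a repeated-measures model testing train length by lockout. We will repeat this without presses made during stimulation. Trains earned will be secondary because the schedule caps them.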